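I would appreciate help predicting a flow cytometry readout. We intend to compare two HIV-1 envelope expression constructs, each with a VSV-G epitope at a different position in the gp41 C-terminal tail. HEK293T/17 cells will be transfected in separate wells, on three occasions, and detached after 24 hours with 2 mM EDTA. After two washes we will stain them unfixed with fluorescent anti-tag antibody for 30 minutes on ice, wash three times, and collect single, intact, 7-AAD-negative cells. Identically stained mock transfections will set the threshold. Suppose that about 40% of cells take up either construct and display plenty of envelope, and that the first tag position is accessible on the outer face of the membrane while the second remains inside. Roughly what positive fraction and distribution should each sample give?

The first thing I'd compare is antibody supply with demand. As a rough estimate, a million cells with 40% displaying 100,000 tags each present 4×10^10 sites. Half a microgram of IgG is about 2×10^12 molecules, a fiftyfold excess, so you shouldn't run short. Thirty minutes is normally ample for binding, and ice largely stops the endocytosis that could otherwise carry antibody inside.

Could shed envelope coat other cells and mimic exposure? What sheds readily is gp120, which doesn't carry your tag. Tagged gp41 stays anchored in membrane, and any released in intact vesicles keeps its orientation, so an internal tag remains hidden. Broken debris could expose some, but it would have to deposit roughly thousands of tags per cell and survive the washes to give a convincing shift. That is unlikely at 24 hours, and separate wells prevent transfer between constructs.

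Damaged cells would expose the internal tag, but a membrane leaky enough to admit a 150 kDa antibody should also admit the much smaller 7-AAD, so your gate removes nearly all of them.

Expect the first construct to give close to 40% positive cells, perhaps 30 to 40% because the weakest expressers overlap the threshold. You should see a mock-like majority plus a broad brighter population or shoulder, spanning roughly one to two decades. The second should give a single peak essentially overlying the mock, with about 1% positive or whatever false-positive fraction your threshold allows, despite expressing plenty of envelope.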